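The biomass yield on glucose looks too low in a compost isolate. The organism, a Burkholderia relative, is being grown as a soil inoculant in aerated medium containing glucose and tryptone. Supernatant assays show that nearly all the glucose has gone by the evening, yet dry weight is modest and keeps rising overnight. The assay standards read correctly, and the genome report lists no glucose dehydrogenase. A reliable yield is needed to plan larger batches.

Test the supernatants for gluconate. Even without an annotated glucose dehydrogenase, cells may leave most of the glucose in this form and consume it later. Glucose assays miss it, so consumption looks too high and yield too low. Measure glucose, gluconate and any 2-ketogluconate in fresh medium and throughout growth, sampling closely as glucose runs out. Add them to obtain S in mM, and base the yield on 6 × [S(0) − S(t)] mmol/L of sugar carbon, remembering that tryptone also feeds growth. With glucose readings alone, report only glucose disappearance.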